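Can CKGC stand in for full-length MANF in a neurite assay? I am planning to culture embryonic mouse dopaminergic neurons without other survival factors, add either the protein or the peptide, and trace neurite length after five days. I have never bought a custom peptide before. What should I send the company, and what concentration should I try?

Most people send just the sequence and borrow a dose, but that usually pairs an uncapped product with a dose meant for capped material. Uncapped CKGC reportedly causes severe cell damage, so stunted neurites could be mistaken for a failure to mimic MANF.

Ask for an acetylated N-terminus and an amidated C-terminus, and look for both on the certificate. Add the equally capped serine version as a control. Capping has not been proved to be what makes the difference, but this form works: it keeps embryonic mouse dopaminergic neurons alive at 20–50 μM. Whether it also promotes neurite growth is for your experiment to answer.

You may see 400–600 μM quoted. That range is for capped, dithiothreitol-pretreated peptide protecting a human T-cell line from Fas-triggered apoptosis.

If you end up with uncapped stock, try it alone at 10–600 μM for five days against matched vehicle. Read ATP and dead-cell staining, and shelve it if viability at your dose falls below about 90% of vehicle.

For your comparison, buy capped peptide and start at 20–50 μM.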